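Keeping zebrafish larvae in flavopiridol is meant to reveal what genes do while a kinase is inhibited. Yet after days of fresh drug, phosphorylation of the kinase's target can recover, possibly because more kinase is made. A gene that first fell may now be raised, so late samples mislead.

I've also been reading about drugs that stop cell compartments acidifying. Present throughout an infection, one can leave viral yield normal, although adding it during rapid replication cuts yield sharply. Perhaps cells compensate, or perhaps the sudden change does damage. In both cases, what a treatment does depends on how long the system has already experienced it.

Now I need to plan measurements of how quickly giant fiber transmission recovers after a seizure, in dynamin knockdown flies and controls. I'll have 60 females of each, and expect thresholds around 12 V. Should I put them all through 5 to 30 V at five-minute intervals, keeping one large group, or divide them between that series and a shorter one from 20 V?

The low steps correspond to the earlier hours in drug, and the strong train to the dose that no longer works. Only flies that seize give me a recovery time, so I could end up comparing a few unusual knockdowns with a broader set of controls. I can't assume a shared mechanism, and unlike the zebrafish workers I can't just sample earlier, because my earliest trains are too weak. I need a strong train delivered first.

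Subthreshold trains can apparently protect flies through five-minute rests, unequally by genotype, so the missing animals needn't have high thresholds. I'll take the second option, randomising 30 per genotype to each ladder, with the short one at 20, 25 and 30 V. I'll stop at the first seizure and compare fractions seizing under both schedules before analysing recovery within each.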